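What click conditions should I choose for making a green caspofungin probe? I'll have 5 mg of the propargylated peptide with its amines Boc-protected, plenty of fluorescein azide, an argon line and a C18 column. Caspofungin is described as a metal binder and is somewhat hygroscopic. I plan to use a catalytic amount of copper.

Best answer: You'll have more metal binder than metal. In any catalytic reaction, that lets the substrate take the catalyst out of service. Here the hydroxyls and amides remain available after protection, so a bare copper recipe might just give you your alkyne back.

Don't count on the Boc groups. Protected caspofungin can yield nothing without a ligand, probably because those other groups sequester copper. Not every lab sees this, so check on a small aliquot, but include 2,2′-bipyridine straight away.

Use 8 mM peptide and two equivalents of azide in DMF under argon. Premix copper(I) iodide with bipyridine, and add sodium ascorbate. Reasonable guesses are 0.2, 0.2 and 0.4 equivalents. Run LC-MS after two hours at room temperature, going to 60°C if conversion is poor. Before loading your column, confirm a new peak with both fluorescein absorbance and the added masses of alkyne and azide.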